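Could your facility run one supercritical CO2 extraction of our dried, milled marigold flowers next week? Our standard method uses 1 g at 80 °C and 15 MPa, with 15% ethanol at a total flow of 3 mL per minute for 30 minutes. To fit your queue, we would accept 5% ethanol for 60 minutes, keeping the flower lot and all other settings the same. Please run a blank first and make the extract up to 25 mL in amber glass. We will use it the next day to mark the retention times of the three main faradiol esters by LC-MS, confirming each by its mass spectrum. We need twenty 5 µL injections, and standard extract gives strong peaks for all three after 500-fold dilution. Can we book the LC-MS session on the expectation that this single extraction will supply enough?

Twenty 5 µL injections consume 100 µL of a 25 mL extract, so volume is ample even allowing for vial dead space. What matters is concentration. Since the standard extract gives strong peaks after 500-fold dilution, a comparable volume containing just 0.2% of the usual amount of each ester would give similar peaks undiluted.

The reduced ethanol could cost real yield. At 80 °C and 15 MPa, carbon dioxide has a fairly low density and is a modest solvent for molecules this large, so doubling the time need not compensate for cutting the modifier to a third. However, faradiol fatty acid esters are lipophilic, some modifier remains, and the total solvent passed rises from 90 to 180 mL. A severalfold loss is plausible, but a loss of several hundredfold is not. The three esters are also chemically similar enough that none should be left behind entirely.

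Less ethanol also means less liquid to rinse the outlet, where the esters could deposit with waxes as the carbon dioxide expands. Yet the run still delivers about 9 mL of ethanol, against the usual 13.5 mL, which should carry a useful share into the collector. An extra half hour in hot ethanol is unlikely to cause extensive transesterification without an effective catalyst, and one night in amber glass poses little threat. Even if all these losses together left only 2% of the usual recovery, the extract could be diluted tenfold and still give strong peaks.

A changed mixture of coextracted compounds, or changed proportions of the esters, would matter for quantification. Here the peaks only mark retention times, which should shift little in a diluted sample. The blank will reveal carryover from earlier users, and the mass spectra guard against assigning an unrelated peak.

The single extraction is very likely to supply far more than is needed, although its exact yield cannot be predicted. The run can proceed at 5% ethanol for 60 minutes, and the LC-MS session can be booked.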